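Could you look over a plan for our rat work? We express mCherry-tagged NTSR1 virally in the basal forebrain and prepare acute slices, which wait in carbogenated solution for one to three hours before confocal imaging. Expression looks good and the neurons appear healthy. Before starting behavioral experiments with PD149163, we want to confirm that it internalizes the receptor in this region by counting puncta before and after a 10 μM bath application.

Recover and hold your slices in 1 μM SR48692, and withdraw this reversible antagonist only when each slice reaches the microscope. Cutting probably frees endogenous neurotensin, so even healthy neurons can lose surface receptors while waiting, making your drug look weaker. Take a baseline in warm, drug-free ACSF, then apply your 10 μM agonist and follow puncta for an hour. That concentration should act despite carryover. Support is limited and comes from mouse midbrain, so check in your rats by comparing starting counts and responses with and without pretreatment.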